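A microscopist would naturally assume that spacing heart fibroblasts widely just makes them easier to outline. But after days at low density, they release less calcium in response to the hormone angiotensin II. Nobody knows why, and a difference in earlier growth can pass for a signalling defect.

Similarly, days in reduced serum can leave a cancer line almost unable to form colonies in agar containing full serum. This too is unexplained, and it can make drug-treated cells seem to have gained an ability. In each case, culture before the assay has moved the baseline.

**Exercise**

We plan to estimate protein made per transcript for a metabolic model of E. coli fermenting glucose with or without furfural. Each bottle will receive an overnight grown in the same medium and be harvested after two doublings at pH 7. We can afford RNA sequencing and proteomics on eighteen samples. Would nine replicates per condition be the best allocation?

**Solution**

Every replicate would be sampled soon after leaving the same earlier state. Replication reduces scatter, but cannot average away a history that all the replicates share.

The overnights correspond to the days of sparse or serum-poor culture, and the untreated bottle is the shifted baseline. Unlike those baselines, this one may be raised. Untreated fermenting cells accumulate acetaldehyde and can express detoxification genes more strongly than treated cells that have cleared their furfural. Transcripts reset within minutes, but a quarter of the harvested biomass is inherited. The model could wrongly assign poor translation to induced genes.

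Higher mRNA with level protein could therefore reflect enzyme inherited by the control, despite matched precultures and even without a classic stationary-phase signature. Support for this is circumstantial, so spend samples on testing it. Use three replicates per condition at three stages: the inoculum, two doublings, and about eight doublings, maintaining exponential growth by transfers into fresh test medium. Eight doublings bring a twentyfold starting level within 10% of normal. If carryover explains the mismatch, protein ratios should approach mRNA ratios. Fit the model to the late samples.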